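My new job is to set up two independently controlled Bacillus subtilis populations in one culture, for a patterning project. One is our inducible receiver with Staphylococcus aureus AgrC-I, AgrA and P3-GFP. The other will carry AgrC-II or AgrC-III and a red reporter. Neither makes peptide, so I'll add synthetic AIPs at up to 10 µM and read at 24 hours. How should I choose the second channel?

People will ask whether the populations might trigger each other, but neither makes an AIP. The assumption I need to examine is that I can choose noninteracting parts from their behaviour in the organism they came from. A receptor installed elsewhere may be switched on by something that used to switch it off, and its resting output may be quite different too.

On paper, AIP-II and AIP-III look equally unlikely to turn my green cells on, because both inhibit AgrC-I in S. aureus. If either activates it here, a command meant for red will also give green, and I might waste weeks hunting for contaminated peptide.

I couldn't have deduced which, but AIP-III is known to do exactly this, giving roughly 70% of the AIP-I response in B. subtilis. No one has pinned down why. AIP-II pushes the signal below vehicle, so group II is my starting choice. Even that isn't full independence, since AIP-II should oppose AIP-I when I add both. Basal AgrA activity may also leave "on" only twice as bright as "off".

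Before mixing the populations, I'll measure each uninduced, induced with vehicle, and induced with saturating cognate peptide. If the background is high, I'll check an AgrA-only strain and titrate the inducer, rechecking growth and inhibitor responses. Then I'll titrate both peptides on both receivers, alone and together, assuming nothing about AgrC-II. I'll accept the pair only if those B. subtilis curves show doses at which each channel works acceptably in the other's presence.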